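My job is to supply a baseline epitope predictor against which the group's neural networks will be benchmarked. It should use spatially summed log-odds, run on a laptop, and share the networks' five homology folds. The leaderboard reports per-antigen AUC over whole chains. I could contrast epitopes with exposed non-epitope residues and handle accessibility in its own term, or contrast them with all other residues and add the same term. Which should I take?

The first design appeals to me because it separates two effects. But it involves taking a source of variation out of one measurement and trusting another measurement to put it back. That works only if the replacement carries all the useful information that was removed, and two measures of a related property needn't do so.

What I'd remove here is the compositional difference between outside and inside. Whole-chain AUC rewards that heavily, since core residues count as negatives. The replacement would be geometric exposure, and for this kind of predictor it is known to fall short, probably because composition across a neighbourhood says something extra about the region. Before adding exposure, I should expect a 5% accessibility cutoff to cost roughly 0.03 in AUC. I can't put a number on the gap left afterwards, but my baseline would be needlessly weak, and we'd overstate what the networks had achieved.

I'll take the second design and leave buried residues in the background. In each training fold, anything within 4 Å of the antibody is epitope and everything else is background, with pseudocounts and redundant sequences down-weighted. I'll sum the log-odds with distance weights, starting near 22 Å. Then I'll tune α in (1 − α) × sum + α × exposure, using the negated neighbour count in the side chain's half-sphere and expecting only about 0.01 more from it.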